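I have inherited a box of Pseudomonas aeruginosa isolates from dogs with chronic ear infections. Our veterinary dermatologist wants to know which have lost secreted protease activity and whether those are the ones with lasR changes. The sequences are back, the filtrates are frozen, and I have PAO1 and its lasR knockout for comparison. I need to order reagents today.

Most people would buy hide powder azure and trust it once the PAO1 pair separated. But it can pass that check and still make deficient isolates from other backgrounds look intact. I will therefore measure skim milk clearing and Elastin-Congo Red digestion on density-matched filtrates, calling an isolate reduced when both fall below cutoffs set between proficient and deficient controls. I don't know how hide behaves in canine strains. Running it alongside would tell me, but a strong blue signal will not overturn two low results.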